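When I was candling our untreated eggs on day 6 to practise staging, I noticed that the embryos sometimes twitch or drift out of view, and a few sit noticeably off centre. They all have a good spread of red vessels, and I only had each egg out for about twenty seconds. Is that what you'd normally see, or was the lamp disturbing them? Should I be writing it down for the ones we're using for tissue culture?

Yes, that's all normal, and twenty seconds on the candler won't have harmed them. By day 6 embryos make small movements of their own, and contractions of the amnion rock them in and out of view. The yolk also shifts as you handle the egg, so sitting off centre is common. Movement and a good spread of red vessels are just what you want to see.

You needn't record either for tissue culture. Note the egg ID, incubation time and whether it's alive, and discard any with a blood ring or collapsed vessels. Assign the Hamburger-Hamilton stage at dissection, since candling only gives a rough idea.

If one drifts out of sight, hold the egg still for a few seconds or rotate it gently, and it will usually reappear.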